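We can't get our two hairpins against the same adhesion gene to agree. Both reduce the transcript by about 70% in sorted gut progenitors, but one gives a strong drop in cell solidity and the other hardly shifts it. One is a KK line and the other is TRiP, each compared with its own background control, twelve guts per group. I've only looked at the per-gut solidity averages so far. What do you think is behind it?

I'd suspect an artefact in the KK line first, provided that's the one with the strong phenotype. Roughly a quarter of KK lines carry an insertion at 40D as well as the usual 30B site. Gal4 then drives the neighbouring gene tiptop, which can cause phenotypes of its own, and the standard background control doesn't reproduce this. If the TRiP line is the strong one, start with the second possibility.

1. The KK line may carry the 40D insertion. Check both sites with the published diagnostic PCR, and cross your driver to VDRC's 40D-UAS control. If that lowers solidity too, recombine away the insertion or change lines.
2. The stronger hairpin may have an off-target. Check its predicted matches and try a third, non-overlapping hairpin. Rescue with an RNAi-resistant construct is the best test, with UAS-lacZ in the unrescued flies to match Gal4 load.
3. The hairpins may deplete the protein differently. Similar qPCR results can hide different isoform coverage, timing or variation between cells, and 70% may be near the threshold for a phenotype. Map both hairpins and your amplicon onto the isoforms, and stain for the protein if you can. If the weak line leaves more at junctions, induce longer, or add Dicer-2 if it's a long hairpin.
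4. The averages may be misleading. Touching cells segmented as one object have low solidity, so extra clustering can masquerade as a shape change. Conversely, a strongly affected minority can disappear into a mean. Split merged objects using nuclei, and score stem cells and enteroblasts separately if marked.

Today, I'd plot per-cell solidity for each gut, inspect the lowest-scoring objects blind, and run the PCR. Keep the gut as your statistical unit; twelve is reasonable, and adding more is unlikely to reconcile the lines.

If it stays unresolved, use MARCM clones of a null allele or progenitor-specific CRISPR before attributing the shape change to the gene.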